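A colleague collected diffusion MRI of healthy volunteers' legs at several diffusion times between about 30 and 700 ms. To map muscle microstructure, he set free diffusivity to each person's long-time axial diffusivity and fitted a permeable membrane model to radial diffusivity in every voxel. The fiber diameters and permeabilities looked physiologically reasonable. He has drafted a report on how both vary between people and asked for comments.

The main weakness is the choice of free diffusivity, D0. In healthy legs, fitted D0 runs about a tenth below axial diffusivity, so his diameters are probably too small and his permeabilities too large. Their plausibility offers no reassurance, because random parameters also yield reasonable values.

He should fit each person's region-averaged radial curve with D0, time scale τ and membrane density ζ unconstrained. Dividing D0 by mean axial diffusivity beyond 50 ms gives a cohort ratio, which he should multiply by each person's axial mean to fix D0. The expected 0.9 has no histological backing, so his own ratio takes precedence.

He can then restrict τ around the regional values, roughly 350–750 ms, and take each voxel's median best match across 100 random dictionaries of 1,000 curves, with ζ spanning 0.1–3 and independent, matched noise. Diameters, 2√(D0·τ)/ζ, need checking against random draws, regional fits and ±10% changes in D0.

The permeability conclusions should go. At a D0 of 1.6 µm²/ms, those bounds alone confine permeability to 23–34 µm/s.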